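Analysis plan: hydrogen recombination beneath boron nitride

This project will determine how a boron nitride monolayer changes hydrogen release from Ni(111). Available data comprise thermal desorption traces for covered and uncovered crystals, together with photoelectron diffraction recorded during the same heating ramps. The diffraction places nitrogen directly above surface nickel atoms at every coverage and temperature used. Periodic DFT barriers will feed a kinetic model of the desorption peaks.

Film treatment needs special attention when a weakly bound sheet has an unknown lateral position during reaction. Barriers can then depend strongly on sliding, which calls for separate relaxed and laterally pinned pathways. Here, diffraction establishes the registry throughout the reaction, so we will calculate one series in the measured arrangement.

We will relax the hydrogen, film and upper nickel layers, allowing the sheet to lift, and confirm that the optimized states retain the observed registry. Nudged elastic band calculations will cover diffusion, recombination and escape through openings in the film at the relevant coverages. The highest point along the desorption path will define its transition state. Uncovered nickel will provide the reference.

Free energy barriers will be converted using k = (k_BT/h) exp(−ΔG‡/k_BT), and the rate equations will be integrated over the experimental heating ramp. We will identify influential steps by scaling their forward and reverse constants together. Predicted peak temperatures and apparent activation energies will then be compared with the measurements, allowing for the usual uncertainty in DFT rates.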